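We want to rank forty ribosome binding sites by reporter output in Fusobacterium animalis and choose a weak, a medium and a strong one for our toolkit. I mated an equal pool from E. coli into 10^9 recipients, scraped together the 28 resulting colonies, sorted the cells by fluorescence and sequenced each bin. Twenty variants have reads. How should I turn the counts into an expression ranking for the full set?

You need to rebuild the library before you can rank it. Twenty-eight founding colonies cannot cover forty variants, and deeper sequencing will not restore the missing ones. Scoring them as weak would confuse failed delivery with low expression.

Aim for k × ln(20k) independent transconjugants, which gives 95% odds of including all k variants. Forty requires about 270. At the normal untreated frequency of 10^-8 to 10^-7, that takes 3 to 27 billion recipients, and your own rate implies about 10 billion. Add a margin for siblings and unequal abundance.

Just before mating, give the washed recipients 15 minutes in 12% (vol/vol) ethanol, and rinse it away before they meet the donor. A gain of around fourfold is plausible, which you should not expect from warming them to 42°C. Since this is known for only one strain, first confirm with split replicate cultures that total colonies increase.

Verify that all forty variants are present, then sort again. Rank each by its mean bin fluorescence, weighted by its estimated cell count in each bin.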